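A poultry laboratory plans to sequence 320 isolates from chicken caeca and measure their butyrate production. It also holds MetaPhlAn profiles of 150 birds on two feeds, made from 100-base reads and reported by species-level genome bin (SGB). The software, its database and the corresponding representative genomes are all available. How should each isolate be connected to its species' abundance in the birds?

One side of this connection has already been classified, by a tool with its own criteria. Classifying the other side by different criteria may give perfectly defensible names that nonetheless point to the wrong entries. Similar specimens will tend to be misdirected together.

The natural choice for the isolates is the nearest genome by average nucleotide identity (ANI), but the birds' profiles rest on marker genes. In human gut collections, the two can disagree for whole bins even when the database is the same. Chicken isolates may behave likewise, in which case a butyrate producer could seem absent or be credited with another organism's response to feed. The extent of any mismatch has to be measured.

Obtain both labels, therefore. Run FastANI against the representatives, provisionally accepting best hits above 94% ANI and 30% aligned fraction, which are working cutoffs borrowed from human gut bacteria. Next, simulate 100-base reads at tenfold coverage from each genome. A collection of 320 is small enough to test in full. Profile each read set with the version, database and settings used for the birds. A pure isolate should give one dominant SGB.

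Cross-tabulate the results. Retain agreements, give consistently conflicting bins the MetaPhlAn label, and decide mixed bins one isolate at a time. Genomes rejected by ANI also take the MetaPhlAn label, if there is one. Record both assignments, and retrieve abundances with the final choice.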